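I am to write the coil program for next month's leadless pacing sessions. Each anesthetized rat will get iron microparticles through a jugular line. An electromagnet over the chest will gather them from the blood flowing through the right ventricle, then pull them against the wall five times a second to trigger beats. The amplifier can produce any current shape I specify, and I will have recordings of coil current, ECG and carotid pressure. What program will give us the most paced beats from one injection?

My first instinct is to keep hold of the iron, either by leaving some current on or by keeping the gaps short. That would cost me the pacing. In rats at 5 Hz, a holding current one-quarter of the pulse size, or gaps of only 40 ms, removes about nine-tenths or more of the captured beats. Enough iron remains, since brief pulses from zero then bring capture without another dose. Perhaps the particles must loosen and strike again, or perhaps the tissue needs unloading. The reason is unsettled, but my steps are the same either way.

1. I will inject 15 mg of 7.6 µm particles and collect them under steady current for 30–60 seconds, at about 0.2 T and 42 T/m. I must work out the current for our coil and its distance from the heart.
2. I will then switch to square pulses, 40 ms on and 160 ms fully off. This is the choice that matters most. The timings work, though they are not a known optimum.
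3. I will confirm that the current reaches zero, and use a low-coercivity core so that the field goes with it. Rise and fall times of about 20 ms will do.
4. I will count synchronized beats on carotid pressure, because the pulses distort the ECG.

I should tell the team to expect only 4–20 seconds of capture in most rats. Washout probably explains the fading, although tissue adaptation is not excluded.

If someone wants a smaller holding current or an intermediate gap, the effect is unknown. I would run their waveform first, then switch to mine without reinjecting. If capture improves, we drop theirs. If neither paces, I check particle load, magnet position and field. Anything else is inconclusive, because fading handicaps whichever runs second, and calls for separate, freshly loaded rats.

I will program the brief pulses from zero and accept the washout.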